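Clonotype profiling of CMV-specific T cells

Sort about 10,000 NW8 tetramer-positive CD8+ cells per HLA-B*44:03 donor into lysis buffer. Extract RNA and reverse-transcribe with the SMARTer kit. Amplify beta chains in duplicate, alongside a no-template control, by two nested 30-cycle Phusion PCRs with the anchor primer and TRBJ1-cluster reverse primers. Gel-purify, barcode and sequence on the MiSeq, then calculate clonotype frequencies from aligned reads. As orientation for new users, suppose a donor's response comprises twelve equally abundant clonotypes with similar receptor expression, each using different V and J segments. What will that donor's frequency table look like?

With twelve equal clonotypes you would hope for twelve rows at about 8.3% each. Your sort supplies roughly 830 cells per clone, so sampling is ample, and the anchor primer avoids the bias of multiplexed V primers. Sixty PCR cycles can still make equal clones look somewhat uneven, but with this much starting template, random amplification is unlikely to make one or two dominate.

The reverse primers are a much larger problem. The human beta locus has two J clusters, with six functional segments in TRBJ1 and seven in TRBJ2. A rearranged, spliced transcript carries just one J segment, so TRBJ1 primers have no proper binding site in a clone that uses TRBJ2. Because your twelve clonotypes use twelve different J segments out of those thirteen, five or six must use TRBJ1, and the other six or seven will be missed, apart from any occasional cross-priming. Both duplicates will share the omission, and the no-template control will still be clean. Frequencies are then calculated from the surviving reads, so the table adds up to 100% and looks complete.

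You should expect five or six substantial rows, all using TRBJ1, at roughly 17–20% each, with some unevenness from primer efficiency and perhaps a trace of error-derived sequences. The response will look about half as diverse as it is, with each detected clone inflated about twofold. To recover all twelve near 8.3%, use nested reverse primers in the constant region that recognise both TRBC1 and TRBC2, which you can do on any remaining cDNA. Adding TRBJ2 primers would also restore coverage, though with more primer bias. Tell new users that existing tables describe only the TRBJ1 part of the repertoire.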